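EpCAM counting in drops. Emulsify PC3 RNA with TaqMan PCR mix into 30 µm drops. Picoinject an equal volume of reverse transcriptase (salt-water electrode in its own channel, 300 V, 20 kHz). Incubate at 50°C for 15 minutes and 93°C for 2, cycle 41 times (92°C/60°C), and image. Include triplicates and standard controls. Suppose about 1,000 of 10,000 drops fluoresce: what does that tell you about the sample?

The sample contains EpCAM RNA at about 7,500 detectable copies per microlitre of the mix that was emulsified, assuming the controls are clean as expected.

Molecules enter drops at random, so some positive drops hold more than one. With 10% positive, the mean occupancy is −ln(0.9), or 0.105, which gives about 1,050 molecules in the 10,000 drops. A 30 µm drop holds about 14 pL, so those drops sampled roughly 0.14 µL. Use this original volume, because picoinjection doubles the liquid without adding any template.

Could the field or the heating break enough probe to light up empty drops? Each drop holds roughly a million probe molecules at ordinary concentrations, and a substantial fraction must be cleaved to make it bright. The electrode sits in its own channel, so the probes are kept away from any electrode chemistry. The drops pass through the field in milliseconds or less, and it destabilises the surfactant film while being far too weak to break covalent bonds. TaqMan probes also routinely withstand these cycling temperatures. Any slight hydrolysis would raise the background in all drops alike, and would not produce a bright tenth among a dark majority. Probe damage therefore does not explain the count, and the no-template control already receives the same field and heating.

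Counting error on 1,000 positives is about 3%, giving a 95% interval of roughly 7,000 to 7,900 copies per microlitre, and the triplicates will show the additional variation between runs. As in any RT-PCR, the figure counts molecules that were successfully copied and amplified. Multiply by the dilution into the mix to obtain the stock concentration, or divide by the nanograms of RNA per microlitre of mix to report EpCAM copies per nanogram of PC3 RNA.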